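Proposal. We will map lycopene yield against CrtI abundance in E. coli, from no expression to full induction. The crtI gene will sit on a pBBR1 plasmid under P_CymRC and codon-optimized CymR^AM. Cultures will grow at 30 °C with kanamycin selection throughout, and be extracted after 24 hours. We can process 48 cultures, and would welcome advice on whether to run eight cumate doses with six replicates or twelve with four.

Review. Plasmid loss is the usual concern in pigment production, but continuous selection covers that.

Both designs, however, trust a regulator with heightened sensitivity to deliver the bottom of a scale. Easier induction can come at the price of poorer repression, and replication cannot remove a bias shared by every culture.

Your zero-dose cells would contain extra CrtI, and the upper doses could give nearly identical amounts. You might measure the plateau very precisely and underestimate how strongly CrtI controls yield.

Fix the construct before allocating cultures. The S110G and A171V substitutions in CymR^AM increase leak and shorten the graded range on this backbone. Restore Ser110 and Ala171, keeping the promoter and codon optimization. Pilot a solvent-only control and doses from a few micromolar to about 200 µM, measuring uninduced pigment against a crtI-free strain. Then spread eight doses across the rising portion, with six replicates each.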